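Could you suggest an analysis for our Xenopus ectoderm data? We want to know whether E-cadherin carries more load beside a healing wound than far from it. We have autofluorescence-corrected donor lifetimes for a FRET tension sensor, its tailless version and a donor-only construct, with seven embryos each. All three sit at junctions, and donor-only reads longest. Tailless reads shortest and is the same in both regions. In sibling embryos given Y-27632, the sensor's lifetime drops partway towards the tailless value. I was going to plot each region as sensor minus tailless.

Go ahead with that subtraction. It becomes misleading when a truncated construct fails to represent the unloaded sensor, for instance when it sits in the wrong compartment, shifts between regions or reads longer than the sensor, as can happen at the nuclear envelope. Your tailless construct reads shorter, and relaxing the tissue moves the sensor towards it. Since it is also junctional and regionally stable, it is a suitable baseline. A partial drop is no objection, because Rho-kinase inhibition may leave some load.

1. Average the junctional lifetimes within each region of each embryo.
2. Calculate Δτ = τ(sensor) − mean τ(tailless), including the uncertainty of the tailless mean in the intervals you plot.
3. Take the wound-edge value minus the distant value for each sensor embryo, and report the mean of those seven paired differences with its confidence interval. The common baseline cancels in this comparison.

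A positive difference means less FRET, and therefore more load on E-cadherin, beside the wound. Describe it as relative tension, since these measurements supply no conversion to piconewtons.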